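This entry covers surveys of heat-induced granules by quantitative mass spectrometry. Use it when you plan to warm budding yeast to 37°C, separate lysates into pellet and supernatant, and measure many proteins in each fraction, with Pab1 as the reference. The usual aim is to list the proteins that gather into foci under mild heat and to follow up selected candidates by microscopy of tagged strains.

A mass spectrometer measures only what the preparation delivers. Tpk3-GFP has foci in fixed cells at 37°C but no native pellet enrichment, even though Pab1 is enriched. Crosslinking before lysis makes it enriched. That effect is established for Tpk3-GFP, so test it for other proteins by running both preparations.

1. **Split each stressed and unstressed culture after treatment.** Keep one half native. This pairing exposes enrichment that a native survey alone would miss.
2. **Crosslink the other half before lysis.** Add formaldehyde to 1% (v/v) and hold in ice water for 1 hour. Treat unstressed cells identically, so that fixation alone is not scored as a heat response.
3. **Quench with 0.1 M glycine, then harvest, wash and lyse.** Glycine consumes leftover formaldehyde. Take any activity samples from the native half, because crosslinking can inactivate enzymes.
4. **Clear at 2,000 × g, then pellet at 10,000 × g, each for 10 minutes at 4°C.** The first spin removes debris that would contaminate the granule fraction.
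5. **Quantify both fractions.** Use a digestion protocol suited to fixed material. Within each preparation, compare stressed and unstressed pellet-to-supernatant ratios. Confirm that Pyk1 stays soluble, to check for general trapping of cytosol.
6. **Judge each protein separately.** Pab1 cannot validate another protein's negative result. Keep native fractionation where it detects enrichment, and otherwise report both results. Two negatives do not exclude foci, and pelleting together does not prove a shared granule.
7. **Image candidates alive.** Enrichment seen only after crosslinking could come from a fragile association or from clusters that fixation creates or enlarges. Image stressed and unstressed cells at their treatment temperatures, then fix and reimage with identical settings. Stress-induced live foci show that fixation did not create them.
8. **Make the call.** If foci appear only after fixation, suspect an artefact and withhold the claim. List candidates with stress-induced live foci as recruited.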